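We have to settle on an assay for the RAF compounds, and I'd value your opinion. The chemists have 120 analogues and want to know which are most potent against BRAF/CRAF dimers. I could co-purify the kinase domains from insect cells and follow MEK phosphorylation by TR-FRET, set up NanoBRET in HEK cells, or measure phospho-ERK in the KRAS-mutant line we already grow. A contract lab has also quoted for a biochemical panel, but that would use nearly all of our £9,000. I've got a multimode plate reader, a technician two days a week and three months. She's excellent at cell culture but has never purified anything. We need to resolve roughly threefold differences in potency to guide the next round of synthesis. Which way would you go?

I'd measure phospho-ERK in your KRAS-mutant line, using a plate assay such as HTRF or AlphaLISA, whichever your reader supports. It suits your technician, reports on native RAF dimers and should resolve threefold differences with replication. It also reflects permeability and isn't specific to BRAF/CRAF, so I'd have the best compounds checked biochemically.

1. Spend three weeks on setup. Start with 20,000 to 40,000 cells per well in 96-well plates, a two-hour treatment, fixed serum and 0.1% DMSO. Use trametinib to define full inhibition, LY3009120 or naporafenib as a dimer inhibitor, and dabrafenib to show paradoxical activation. Aim for Z′ above 0.5 and reference IC50s repeating within twofold.

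2. Use the next six weeks to run ten-point, threefold dilutions from 10 µM, in single wells on two separate days, with a reference curve on every plate. That's about 3,000 wells, so get a bulk quote first and read lysates in low-volume 384-well plates. If it exceeds about £6,000, screen at three concentrations and titrate only the best 40.

3. Finish with a third run on the best 10 to 15, and spend the remainder on contract testing of those. Ask what enzyme they use, since separate BRAF and CRAF assays don't establish heterodimer potency. If it's co-purified BRAF/CRAF, ask how they measured its composition, as active homodimers may remain even after purification through both tags.

Give the chemists the maximum inhibition and any activation alongside potency. Compounds that occupy one protomer but bind the second poorly can raise phospho-ERK, making a standard IC50 fit misleading. The concentration that brings the signal to half the DMSO control is a safer ranking.

NanoBRET becomes the better choice if you need evidence of binding to a particular dimer in cells, and it's my fallback if the phospho-ERK window is poor. Use the target engagement format, since the interaction format measures dimerisation, which many inhibitors promote. The full contract panel only wins if it uses defined heterodimers and the series barely enters cells. I'd skip the purification, which could take all three months.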